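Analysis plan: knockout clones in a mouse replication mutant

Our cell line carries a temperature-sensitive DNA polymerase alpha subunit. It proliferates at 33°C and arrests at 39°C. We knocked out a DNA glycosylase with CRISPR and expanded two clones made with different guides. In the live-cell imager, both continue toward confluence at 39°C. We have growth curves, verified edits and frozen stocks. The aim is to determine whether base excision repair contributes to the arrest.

The first endpoint will be polymerase abundance at 39°C. Temperature-sensitive proteins are often unstable, and clonal expansion favors any cell that has regained the protein. Faulty replication may also supply the necessary mutations. Both clones underwent this selection, so matching curves from different guides cannot establish causation.

We will grow wild-type cells, the mutant parent and both imaged clones at 33°C, shift them to 39°C until the parent's subunit is depleted, and immunoblot with a loading control.

Any clone retaining more subunit than the parent will be reported as showing rescue associated with restored protein. It will support no claim about how cells tolerate a polymerase shortage. Because the knockout itself could raise abundance, we will re-express the glycosylase and sequence the polymerase allele before attributing anything to a suppressor.

We will propose a role for base excision repair only if the subunit stays low, knocking out another dedicated pathway gene also rescues, and re-expression restores arrest. Low abundance alone is insufficient, since a suppressor could improve activity or bypass the defect.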